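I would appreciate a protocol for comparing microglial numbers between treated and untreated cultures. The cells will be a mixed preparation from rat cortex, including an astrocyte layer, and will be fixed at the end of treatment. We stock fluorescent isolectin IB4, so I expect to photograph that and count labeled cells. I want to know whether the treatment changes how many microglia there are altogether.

Base your total on CD11b or Iba1, since either antibody reveals round and ramified microglia alike. IB4 gives a strong signal only in the round ones in your system. It would miss part of the population, and a treatment that merely rounded the cells would look like one that multiplied them.

1. Fix for 25 minutes in 4% paraformaldehyde, permeabilize with 0.1% Triton X-100, and block for two hours with 2% donkey serum.
2. Apply anti-CD11b (OX42, 1:50) or anti-Iba1 (1:800) overnight at 4°C, then a Cy5 secondary for an hour. Include FITC-IB4 if you also want the round subset.
3. Process sister cultures side by side and photograph at least ten random fields from each, without altering the settings.
4. Count antibody-positive cells of every shape.

To see what the lectin alone would miss, score it first on Iba1 co-stained coverslips, then reveal the antibody channel. Do this for both groups, because the missed share can shift with treatment. Use the antibody count to decide whether the population changed.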